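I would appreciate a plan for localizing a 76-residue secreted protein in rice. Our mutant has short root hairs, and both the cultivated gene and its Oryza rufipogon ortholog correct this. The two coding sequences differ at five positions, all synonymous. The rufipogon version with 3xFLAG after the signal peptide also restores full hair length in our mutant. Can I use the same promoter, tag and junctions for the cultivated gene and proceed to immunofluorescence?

Yes, go ahead with that single design. Borrowing a tag position is risky when two small orthologs differ in amino acid sequence, because altered packing, charge or processing can make one intolerant of an insertion that the other accepts. Your differences are all synonymous. Both constructs therefore encode exactly the same fusion, signal peptide included, and you have already shown that it works in this mutant. There is no reason to build a panel of alternative tags.

Sequence the construct, transform the mutant and select a few independent lines as you normally would. Confirm root hair length and a band of the expected size, since expression varies between insertions. Then fix and stain roots alongside an untagged control and a sample without primary antibody, using the same microscope settings throughout. Include a wall counterstain and a plasma membrane marker to help interpret signal at the cell edge.

You can also begin imaging the existing rufipogon lines today. They already make the tagged form of the very protein you want to locate.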